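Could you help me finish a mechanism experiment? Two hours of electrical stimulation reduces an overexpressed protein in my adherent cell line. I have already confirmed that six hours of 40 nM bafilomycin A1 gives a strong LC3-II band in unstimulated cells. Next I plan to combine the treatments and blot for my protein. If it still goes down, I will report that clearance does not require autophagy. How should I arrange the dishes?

Your only evidence that the drug works comes from cells that never received current. Stimulation can bring LC3-II close to vehicle levels even with bafilomycin present, so your conclusion needs evidence of a block in the stimulated dishes themselves.

1. Plate your expressing cells in four groups: vehicle sham (A), bafilomycin sham (B), vehicle stimulated (C), and bafilomycin stimulated (D). Plan independent repeats. Include empty-vector cells if you can, as overexpression may alter the response.

2. Treat for six hours, stimulating from hour four to hour six with the drug still in the medium.

3. Harvest all groups the moment stimulation finishes. Any recovery period could allow markers to build up again and conceal a lapse.

4. Probe for your protein, LC3-II, and a loading control. Add p62 for support, but do not rely on it, since its change can be small.

5. Check that normalized LC3-II is clearly higher in B than in A. Compare D with B, and compute (D − C) / (B − A).

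6. Read that ratio before interpreting your protein. If the accumulation holds and your protein still falls, you have evidence against autophagy. If the ratio lies well below one, allowing for variation between repeats, the block is unconfirmed and the pathway remains an open question.

7. If LC3-II drops, consider resumed degradation, reduced autophagosome formation, inactivated drug, and injured cells. Measure viability, and assess lysosomal acidity with a pH-sensitive probe. Also stimulate cell-free medium containing the drug, then see whether it still raises LC3-II in fresh cells.

8. Depending on the findings, change the dose or move to lysosomal protease inhibitors or ATG7 depletion. Verify any replacement during stimulation too.

The last two steps are reasoned suggestions that remain untested for this problem. The interference itself rests on one laboratory's work, and its mechanism is unknown. Step 5 will tell you whether your setup shows it.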